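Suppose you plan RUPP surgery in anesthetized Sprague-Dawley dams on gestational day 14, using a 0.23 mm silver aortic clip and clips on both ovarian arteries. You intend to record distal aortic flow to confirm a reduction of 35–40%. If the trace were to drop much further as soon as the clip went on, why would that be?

That drop is normal: this clip removes about 85% of aortic flow at placement, restricting the hindquarters too. The gap may simply be too narrow, or anesthesia and spasm may temporarily deepen the fall, but neither explanation has been tested. If you need only uteroplacental restriction, omit the aortic clip and put 0.10 mm clips on both uterine and both ovarian arteries. For your acute 35–40% target, start near 0.43 mm, a gap drawn from practical experience. Adjust it against probe readings in pilot dams, then recheck that blood pressure still rises.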